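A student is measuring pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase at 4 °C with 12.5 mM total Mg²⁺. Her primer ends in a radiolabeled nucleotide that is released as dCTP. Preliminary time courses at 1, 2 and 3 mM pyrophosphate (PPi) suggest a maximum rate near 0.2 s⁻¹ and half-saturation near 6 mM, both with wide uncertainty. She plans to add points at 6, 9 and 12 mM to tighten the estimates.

1. Her new points exceed Mg-PPi solubility, roughly 5 mM. How can she measure them?

She should put PPi with metal-free enzyme–DNA and add Mg²⁺ last. Precipitation then takes about 30 seconds, which she should confirm by turbidity.

2. Is that long enough at 12 mM?

Yes. Here k = 0.2 × 12/(6 + 12) ≈ 0.13 s⁻¹, so 20 seconds captures over 90% of the reaction.

3. Should she scale rates by calculated magnesium occupancy?

No. Nucleotide release probably limits the rate, so scaling could underpredict her top point severalfold.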